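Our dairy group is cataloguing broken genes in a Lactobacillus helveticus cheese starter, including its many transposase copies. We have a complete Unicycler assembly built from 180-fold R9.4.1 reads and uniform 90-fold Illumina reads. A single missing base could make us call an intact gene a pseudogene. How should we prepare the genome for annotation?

Use one pass of medaka, matched to your basecaller, followed by four passes of NextPolish with the Illumina data. Short reads struggle to distinguish transposase copies, so using them alone may leave dozens of mistakes. Medaka can reach those copies, at the price of perhaps thousands of new errors, chiefly homopolymer indels. NextPolish clears nearly all of these, typically leaving single figures overall. Annotate only that final version, because the intermediate will contain false frameshifts. This gain is unconfirmed in lactobacilli, so compare against a version polished without medaka and check conflicting calls in both read sets.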